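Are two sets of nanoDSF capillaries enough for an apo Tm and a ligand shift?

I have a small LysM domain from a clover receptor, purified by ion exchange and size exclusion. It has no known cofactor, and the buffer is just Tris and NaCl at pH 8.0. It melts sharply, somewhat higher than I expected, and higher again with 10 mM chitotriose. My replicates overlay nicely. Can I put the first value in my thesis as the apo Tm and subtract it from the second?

You need four sets: protein with and without ligand, each with and without Chelex treatment. Until then, label your value "as purified".

Proteins with no known metal site can pick up zinc or similar ions from reagents and equipment. Surface histidines, carboxylates and terminal amines can carry them through both your columns, and metal bound to the folded state raises Tm. Your replicates would still overlay, because they share a stock.

1. Set aside half of your materials untreated.
2. Wash the Chelex and equilibrate it in your buffer until the pH stops drifting. Fresh resin is alkaline.
3. Gently mix protein, buffer and chitotriose separately with about 50 mg of resin per mL for an hour. **Do not skip the ligand.** At 10 mM, a 0.1 mol% impurity delivers 10 µM metal.
4. Remove the resin, move to metal-free plastic, and remeasure pH and protein concentration.
5. Run all four conditions in triplicate with the same concentration and ramp. Do this at every pH you will publish, since histidine binds metal better above roughly pH 6.5.
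6. Work out Tm(untreated) − Tm(treated) for the treatment effect, and Tm(treated, with ligand) − Tm(treated, alone) for the ligand shift.

A treatment effect well beyond your scatter points to metal. Check that about 1 mM EDTA gives a similar Tm, that a second treatment lowers it no further, and that about one equivalent of the suspected metal raises it again. That last test helps exclude protein damage. ICP-MS can identify the element.

Put the treated baseline in your thesis and describe the treatment. There is little evidence on how common or large this error is, so you may find nothing. If neither resin nor EDTA moves Tm, exchangeable metal is unlikely to matter. Disulfides, or a bound organic molecule that chelation leaves behind, could still explain high stability.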